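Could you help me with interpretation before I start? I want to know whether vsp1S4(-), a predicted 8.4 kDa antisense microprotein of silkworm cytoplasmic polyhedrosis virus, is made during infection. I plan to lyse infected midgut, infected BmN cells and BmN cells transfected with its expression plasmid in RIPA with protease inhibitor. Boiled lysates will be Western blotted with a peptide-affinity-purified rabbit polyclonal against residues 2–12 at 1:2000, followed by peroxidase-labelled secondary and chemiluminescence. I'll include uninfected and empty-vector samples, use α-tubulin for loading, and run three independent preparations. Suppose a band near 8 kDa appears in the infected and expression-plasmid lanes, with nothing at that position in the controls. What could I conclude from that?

If this result turned out to be wrong despite clean controls, I would look for something present only during infection that shares the antibody's epitope. Uninfected and empty-vector lanes exclude a constitutive host protein or a transfection artefact, but they cannot exclude an infection-induced protein or a viral cleavage fragment.

That impostor would need to bind an affinity-purified antibody against eleven residues, appear in both midgut and BmN cells, and migrate alongside the plasmid product. Small proteins do bunch at the dye front, which would make the size match less informative, so use a Tris-Tricine gel and a 0.2 µm membrane. With the band properly resolved, that combination of coincidences is possible but unlikely, and your plasmid lane shows that the antibody recognizes the intended product.

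You could reasonably conclude that vsp1S4(-) is made during infection in both systems, provided the plasmid product is untagged or any tag's mass is accounted for. The blot would not establish its function or how the antisense sequence is translated. Searching host and viral sequences for the epitope is a cheap extra check, and targeted mass spectrometry of infected material would confirm identity more decisively than peptide competition, which can also block cross-reactions.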